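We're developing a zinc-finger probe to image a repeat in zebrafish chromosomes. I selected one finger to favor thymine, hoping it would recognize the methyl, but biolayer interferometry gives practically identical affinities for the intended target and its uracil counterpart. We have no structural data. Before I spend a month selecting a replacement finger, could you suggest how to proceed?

Keep the finger for now. It may read the methyl yet accommodate uracil through a compensating change in the complex, a possibility with little evidence on its frequency.

Make two more targets, with cytosine or 5-methylcytosine opposite guanine, and measure all four repeatedly. Also map DNase I cleavage of the thymine, uracil and methylcytosine targets without probe and at saturation. If the added methyl restores affinity with normal protection, your finger probably senses it. If uracil's pattern departs from thymine's only upon binding, your original comparison never isolated the methyl and cannot justify starting over.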